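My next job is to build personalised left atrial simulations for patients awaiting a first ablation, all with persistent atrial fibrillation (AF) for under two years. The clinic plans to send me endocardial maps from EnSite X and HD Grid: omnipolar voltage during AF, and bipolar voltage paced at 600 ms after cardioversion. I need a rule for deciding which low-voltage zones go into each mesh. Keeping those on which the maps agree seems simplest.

The only paced reference is slow. About nine in ten zones that disappear at 600 ms show up again at 250 ms, so my rule would delete roughly two reproducible zones from each model.

I'll request bipolar maps at both rates before ablation, with matching catheter, settings and pacing site, and 1:1 capture. Zones below 0.5 mV at 600 ms get tagged fixed, those low only at 250 ms functional, and those normal at both unconfirmed. Since functional zones aren't proven fibrosis, I'll give them their own rate-dependent label in the mesh.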